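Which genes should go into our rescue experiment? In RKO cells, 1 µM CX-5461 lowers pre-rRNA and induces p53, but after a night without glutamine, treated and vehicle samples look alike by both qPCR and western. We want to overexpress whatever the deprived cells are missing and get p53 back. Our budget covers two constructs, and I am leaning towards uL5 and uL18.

Data like yours arise when a dose that works in fed cells stops depleting pre-rRNA after glutamine withdrawal. With no depletion, there is little reason for uL5 and uL18 to go unassembled and inhibit MDM2. Both are still synthesised without glutamine, so your constructs would address a shortage you have no evidence for. The real cause is unknown.

Hold the order and titrate, because about 10 µM can recover both responses. After 16 hours with or without 4 mM glutamine, give vehicle, 1, 3 and 10 µM for 8 hours, plus an MDM2 inhibitor as a positive control. Compare p53 and 5′ external transcribed spacer levels with each medium's vehicle, and take the lowest dose that shifts both. Downstream constructs become worthwhile if pre-rRNA drops while p53 stays put.

The evidence for rescue is narrow, so confirm it in your cells, with nascent RNA labelling to check transcription. Since the drug also targets topoisomerase II, check any recovered p53 using γH2AX, uL5/uL18 knockdown and independently titrated BMH-21.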